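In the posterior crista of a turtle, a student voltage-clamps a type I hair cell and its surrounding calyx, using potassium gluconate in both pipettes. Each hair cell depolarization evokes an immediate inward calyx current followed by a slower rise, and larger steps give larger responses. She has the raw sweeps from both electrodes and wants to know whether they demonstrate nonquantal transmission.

Such currents arise when K+ reaches the calyx, whether from hair cell channels or from an unsealed pipette driven positive. Both sources follow the command, so grading and timing cannot separate them.

Only an intact cell, however, puts a membrane in the circuit. In the same sweeps, before leak subtraction, the presynaptic electrode must therefore show membrane capacity transients and voltage-gated currents. Exclude sweeps where it behaves as a plain resistor. Symmetric calyx on/off jumps also indicate ejection, as does a slow time constant within about 10% of the calyx's own +10 mV step response.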